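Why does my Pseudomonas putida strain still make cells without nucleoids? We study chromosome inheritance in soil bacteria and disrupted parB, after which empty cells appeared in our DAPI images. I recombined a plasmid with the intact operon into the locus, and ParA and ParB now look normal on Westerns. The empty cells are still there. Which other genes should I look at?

Keep parB on your list. In P. aeruginosa parB mutants, a single-crossover integrant can show normal-looking ParA and ParB yet remain defective in segregation and motility, possibly through subtle imbalance. That evidence is narrow, so test your species directly by making native-locus repair your main experiment. Use sacB counterselection to obtain a second crossover, then confirm by PCR and sequencing that no vector, duplication or mutant allele remains. Count at least 5,000 repaired cells alongside identically grown parent, mutant and integrant. Look elsewhere mainly if the repaired strain still fails.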